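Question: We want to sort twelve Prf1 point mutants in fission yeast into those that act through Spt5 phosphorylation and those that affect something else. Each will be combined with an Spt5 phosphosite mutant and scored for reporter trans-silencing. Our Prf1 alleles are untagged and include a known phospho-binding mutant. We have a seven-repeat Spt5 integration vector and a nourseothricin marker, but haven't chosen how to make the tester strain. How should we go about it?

Best answer: Tag interference is a common worry with a panel like this, but your alleles carry no tags.

Think instead about the tester, since every comparison will inherit whatever is built into it. If it contains an incidental alteration, each intended pair becomes a trio. An alteration with no phenotype of its own can still amplify combined defects, and so distort a whole classification without disturbing the routine controls.

Your vector would supply such an alteration, because Spt5 normally has eighteen repeats. On seven, a Prf1 phospho-binding mutation synergizes strongly with loss of the phosphosites, while on eighteen it is epistatic. You would put your known binding mutant in the "something else" group. The other eleven might be misfiled too, though their behaviour can't be predicted.

Make the tester by gene synthesis, substituting the site in all eighteen repeats and integrating at the endogenous locus. Shortening is an additional mutation that can replace epistasis with synergy, so don't accept a short tester because its control looks wild-type or its phosphosite version matches the long one. Start with the known binding mutant in all eight combinations of length, site and Prf1 genotype, where you should see synergy confined to the short array. Then cross the panel to the eighteen-repeat tester, scoring singles and doubles in biological replicates. Leave alleles unassigned where the uncertainty covers both independence and epistasis, and sort the rest by their native-length results.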